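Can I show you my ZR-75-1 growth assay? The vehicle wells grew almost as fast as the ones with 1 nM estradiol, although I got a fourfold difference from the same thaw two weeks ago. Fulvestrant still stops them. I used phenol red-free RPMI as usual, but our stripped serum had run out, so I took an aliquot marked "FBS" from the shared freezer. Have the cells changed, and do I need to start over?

Your cells are very probably fine, and you don't need to start over. That aliquot was almost certainly ordinary FBS, which contains enough estrogen to drive ZR-75-1 growth even in phenol red-free medium. Fulvestrant still working fits this, because it shows that growth still depends on ER.

For the repeat, I'd do the following:

- Get charcoal-stripped serum, ideally from the lot that worked, since stripping varies between lots.
- Wash the cells twice and keep them in phenol red-free RPMI with 5 to 10% stripped serum for three to five days, changing the medium daily to clear residual hormone.
- Plate at your previous density with vehicle, 1 nM estradiol, and estradiol plus 100 nM fulvestrant, matching the solvent throughout.
- Run the same conditions in the borrowed serum if any remains. High vehicle growth in that serum alone settles it.

If the vehicle wells still grow quickly in properly stripped serum, make fresh vehicle and medium in case either has picked up estradiol, and extend the washout to a week. Only if that fails would I thaw an earlier vial and test for mycoplasma. When the new serum arrives, set aside a few labeled aliquots in your own box for these assays.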